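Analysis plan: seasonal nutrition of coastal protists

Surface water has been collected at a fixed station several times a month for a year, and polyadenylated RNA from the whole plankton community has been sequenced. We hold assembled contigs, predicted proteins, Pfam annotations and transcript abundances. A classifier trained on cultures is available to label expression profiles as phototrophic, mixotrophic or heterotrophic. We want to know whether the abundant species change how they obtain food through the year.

The usual first move is to assign transcripts to species with one respected database. However, genes missing from that reference will look unexpressed, which can create or erase a seasonal switch. Resampling reads preserves those gaps.

We will therefore bin everything twice, against EukProt and PhyloDB separately.

1. Check species coverage, add missing local transcriptomes, and note shared sources, which make agreement less informative.
2. Use identical search settings, starting with best hits above 90% identity, an unvalidated cutoff.
3. Build Pfam profiles per species, sample and database. Keep the model's features, fill absences with zeros, apply the training scaler, and classify profiles meeting its completeness rule.
4. Plot each database's monthly majority calls side by side, marking insufficient data separately.
5. Sum each bin's transcripts per million by KEGG pathway. Check all calls against known biology and against photosynthesis and carbon fixation versus digestion, fatty acid degradation and autophagy.

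We will report a predicted shift only if both databases show it and the pathways fit. A switch under just one remains unresolved. Confirmation requires feeding measurements.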